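Anyone running a magnetic resonance scanner would assume that lights switched off are electrically silent. Yet I read that they can still add noise to faint deuterium signals, probably because their power supplies stay live. Flicking the wall switch won't expose noise present in both positions; cutting the circuit at the breaker will.

My takeaway is that disabling the obvious function can leave another running, enough to spoil a delicate measurement.

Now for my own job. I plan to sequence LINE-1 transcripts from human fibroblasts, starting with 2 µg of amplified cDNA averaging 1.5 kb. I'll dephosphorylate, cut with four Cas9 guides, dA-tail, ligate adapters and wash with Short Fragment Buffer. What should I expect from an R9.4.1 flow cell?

Phosphatase is my wall switch. It removes 5′ phosphates but leaves 3′ hydroxyls live, and I have twenty times the ends found in an equal mass of 30 kb genomic DNA. Once tailed, they probably join the adapter's phosphorylated strand while the motor-bearing strand stays unligated.

The lighting story can't tell me the cost, but for this kind of library it is known. I should expect over half the available pores to show adapter and under a tenth to read strands, despite the wash.

So I'll go for the breaker. First I'll cap the hydroxyls with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, then heat-inactivate and bead-purify. That should nearly abolish the adapter state. Dephosphorylation and cutting follow. Because Cas9 also shields one new end, I'll digest it with thermolabile protease for ten minutes at 56 °C, worth about fourfold in yield, and inactivate for 15 minutes at 70 °C before tailing.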